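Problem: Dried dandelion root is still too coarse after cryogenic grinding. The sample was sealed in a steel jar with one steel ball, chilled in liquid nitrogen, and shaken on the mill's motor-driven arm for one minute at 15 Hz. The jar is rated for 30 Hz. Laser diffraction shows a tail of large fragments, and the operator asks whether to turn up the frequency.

The jar rides on a motor-driven arm, so it travels the same mechanically fixed distance at every frequency. Shaking it faster generally makes the ball strike both harder and more often.

High rates deserve suspicion in mills where a reversing magnetic field propels an impactor through a stationary vial. There, a middle rate can give the finest powder, possibly because the field switches before the stroke finishes, and rates must be compared before time is adjusted. This ball mill has no such field, and settings from those instruments do not apply. Go ahead with the usual remedy.

1. Check that the root is dry and that the fill and ball size follow the manual.
2. Cool the closed jar thoroughly.
3. Raise the frequency to 25–30 Hz, staying within the jar's rating.
4. Grind for one minute and measure the size again.
5. If large fragments remain, add short runs, recooling between them to keep the root brittle.

Stop once the powder meets your requirement, and confirm the program on a fresh portion.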